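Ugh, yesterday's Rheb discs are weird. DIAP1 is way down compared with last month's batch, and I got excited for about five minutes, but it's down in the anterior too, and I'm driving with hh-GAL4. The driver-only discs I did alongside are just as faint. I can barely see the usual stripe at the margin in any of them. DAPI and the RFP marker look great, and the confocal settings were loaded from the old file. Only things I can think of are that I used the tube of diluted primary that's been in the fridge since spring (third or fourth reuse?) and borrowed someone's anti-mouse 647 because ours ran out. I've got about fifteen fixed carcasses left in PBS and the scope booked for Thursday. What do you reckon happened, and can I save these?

My bet is that the reused primary has gone off, and your carcasses should be fine. Faint controls and a missing margin stripe point to the stain, so this batch says nothing about Rheb. The borrowed secondary is the next suspect, especially if it's old or specific for the wrong mouse isotype. A far-red laser or detector fault is less likely, and imaging last month's slide, if it has kept, checks that quickly.

Split the carcasses, with controls in each group. Give about ten freshly diluted primary and an anti-mouse known to work, and the rest fresh primary and the borrowed 647. If both work, it was the old primary. If only the first works, it was the secondary. An anti-mouse 488 will do if green is free.

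Permeabilize in PBS with 0.1 to 0.3% Triton, block for 30 to 60 minutes in 5% serum, and put them in primary at your usual dilution overnight at 4°C, by Tuesday night. On Wednesday, wash three times for 15 minutes, give them two hours in secondary, wash again and mount. Even if they've already been stained, restaining is worth trying.

On Thursday, check the control stripe first, then compare posterior with anterior within each disc. If everything is still faint, try a new stock aliquot on freshly fixed discs, and set up a backup cross now.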